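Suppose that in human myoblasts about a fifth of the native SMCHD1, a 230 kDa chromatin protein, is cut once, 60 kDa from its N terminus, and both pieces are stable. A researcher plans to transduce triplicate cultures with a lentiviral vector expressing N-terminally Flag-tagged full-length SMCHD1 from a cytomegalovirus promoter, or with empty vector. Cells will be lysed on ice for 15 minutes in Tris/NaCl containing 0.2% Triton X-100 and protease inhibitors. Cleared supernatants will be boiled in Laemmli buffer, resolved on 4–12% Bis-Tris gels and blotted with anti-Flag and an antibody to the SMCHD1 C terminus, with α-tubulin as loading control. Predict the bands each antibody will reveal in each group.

Let's draw the protein with Flag at the left end and a cut 60 kDa along. That gives us a tagged 60 kDa piece and an untagged 170 kDa piece carrying the C-terminal epitope.

Now we ask what the vector does besides supplying protein. Could tagging or overexpression create cleavage? Flag adds only about 1 kDa, far from the cut, so it is unlikely to create or hide a site. Excess protein might saturate the protease or yield minor breakdown products, but that would mostly alter proportions. We also know that native protein is cut, and the empty-vector lane shows us its fragment for comparison. Fifteen minutes on ice with inhibitors leaves little opportunity for extra proteolysis.

Next we consider the detergent and spin. Mild Triton releases soluble and loosely bound protein, but leaves tightly bound chromatin protein in the pellet, depending on the salt concentration. Tubulin won't report that loss. To erase a band, though, extraction would have to miss nearly all of that species, and at ordinary salt concentrations we'd expect a detectable soluble pool. Unequal recovery is more plausible, so we'd blot the pellet too before calculating the fraction cleaved. Boiling in Laemmli buffer separates any pieces still associated, and the gradient gel resolves all three sizes.

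With anti-Flag, we therefore expect no specific bands in empty-vector cells, and a strong band near 230 kDa plus a weaker one near 60 kDa in Flag-SMCHD1 cells. With the C-terminal antibody, we expect 230 and 170 kDa bands in both groups, at roughly four to one in the control if extraction and transfer are similar, and both stronger after SMCHD1 transduction. Flag won't detect the 170 kDa piece, and the C-terminal antibody won't detect the 60 kDa piece. Tubulin should appear evenly at about 50 kDa.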